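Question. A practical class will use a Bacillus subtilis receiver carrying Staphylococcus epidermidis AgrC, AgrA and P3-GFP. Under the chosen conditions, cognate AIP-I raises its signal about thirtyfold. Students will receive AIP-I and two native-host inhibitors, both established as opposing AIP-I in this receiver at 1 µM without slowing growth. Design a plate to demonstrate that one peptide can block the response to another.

Model answer. Toxicity could mimic blockade, but these peptides leave growth unaffected. A subtler issue is that the receptor is working in a foreign species, where ligands need not behave as they do natively. Some native inhibitors, for unknown reasons, activate B. subtilis receivers when given alone, and so can be misclassified.

That error requires inferring behaviour in one host from behaviour in the other. Here the blockade is already established in the very cells the class will use, and the window is ample, so a standard competition assay is right.

Give induced cells vehicle, 200 nM AIP-I, or 200 nM AIP-I plus 1 µM of either inhibitor, in triplicate with matched solvent. Read blank-corrected fluorescence per OD600 at 24 hours. Lower signal in the mixtures than with AIP-I alone demonstrates the block.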